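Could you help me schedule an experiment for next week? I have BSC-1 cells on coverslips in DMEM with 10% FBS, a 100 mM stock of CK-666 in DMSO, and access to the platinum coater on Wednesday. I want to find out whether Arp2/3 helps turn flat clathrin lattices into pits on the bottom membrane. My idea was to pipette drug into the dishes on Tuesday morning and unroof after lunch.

Start on Monday, because the serum needs to come down first. With 2–10% FBS present, branched actin remains plentiful despite CK-666, and you could miss a real effect.

On Monday afternoon, change two sets to DMEM with 0.1% FBS. Leave a third in 10% as a reference.

About 18 hours later, put the starved sets in L-15 with 0.1% FBS. Per 2 mL, give one 4 µL of your stock (200 µM) and the other 4 µL of DMSO. The latter is your comparator, as starvation alone enlarges flat lattices somewhat. Allow 4 hours at 37°C in air, then unroof promptly in ice-cold buffer with 2 µM phalloidin and fix directly in 2% glutaraldehyde.

When the replicas are ready, begin by scoring how often lattices touch branched actin in each set. Interpret shapes once you see that controls have networks and most treated lattices do not. Without that, a negative finding settles nothing.

If your cells detach, try 100 µM for 4 hours in 0.1% FBS without Monday's starvation.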